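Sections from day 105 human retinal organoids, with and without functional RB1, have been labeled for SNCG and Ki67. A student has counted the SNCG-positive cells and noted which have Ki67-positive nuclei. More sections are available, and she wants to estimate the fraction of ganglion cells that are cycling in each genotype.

SNCG counts arise from two sources after RB1 loss: N neurons and C cone precursors that also express it. If their cycling fractions are p and q, staining yields (Np + Cq)/(N + C). Proliferating precursors therefore raise the result even when p is zero.

Recovering p requires removing C cell by cell. Co-stain nuclei, SNCG, Ki67 and a cone-lineage marker such as CRX, then divide Ki67+SNCG+CRX− cells by all SNCG+CRX− cells in z-stacks. This correction is unbenchmarked, so verify that CRX labels tumor cells and spares control ganglion cells.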